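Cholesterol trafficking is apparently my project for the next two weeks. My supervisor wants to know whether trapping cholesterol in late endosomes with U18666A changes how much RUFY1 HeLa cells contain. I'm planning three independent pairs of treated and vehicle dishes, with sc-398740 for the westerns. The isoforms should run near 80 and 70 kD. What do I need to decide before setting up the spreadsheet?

The main decision is which signal counts. My instinct would be to make a column for each isoform and a third for the sum. But in HeLa, the 70 kD band from this antibody is non-specific: knocking down RUFY1 leaves it in place. Only the 80 kD band gives me a usable RUFY1 measurement.

Summing could cost me the answer. If the bands started out equally strong and the drug doubled the upper one while the lower held steady, I'd calculate a 1.5-fold rise for a twofold change. More replicates would only make me more confident in the wrong number.

So I need gels run far enough to separate the two, an unsaturated ECL exposure, and a box that stays clear of the lower band. I also need to tell my supervisor that this assay leaves the short isoform unmeasured.

The spreadsheet gets columns for the 80 kD signal, α-tubulin and their ratio. I'll divide treated by vehicle within each pair and head the final column "long-isoform RUFY1, fold change".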